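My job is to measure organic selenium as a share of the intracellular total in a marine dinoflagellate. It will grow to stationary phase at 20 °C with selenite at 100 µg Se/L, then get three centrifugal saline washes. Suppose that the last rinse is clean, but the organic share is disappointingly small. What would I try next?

My only evidence that this selenium is internal would be that it pellets with the cells. Things that purify together need only be stuck together. Stray pigment follows photosynthetic complexes through repeated separations and passes for part of their structure.

Selenite on my cells would likewise swell the total, and I might blame sluggish metabolism. The rinse cannot reveal what never comes off.

Since saline alone leaves bound selenite, I would add 25 mM sodium phosphate, pH 7.5, to each of three cold washes. That removes more while largely preserving organic species. I would compare cell extracts from a split culture, with and without phosphate, looking for less selenite per cell and unchanged organic peaks.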